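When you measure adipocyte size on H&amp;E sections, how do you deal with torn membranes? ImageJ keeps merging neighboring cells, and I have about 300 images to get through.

I'd repair small gaps automatically and exclude cells that are properly torn. You only need a representative sample of intact cells, and redrawing membranes across 300 images is slow and subjective.

In Fiji, set the scale and take the green channel, which usually gives the best eosin contrast. Correct uneven illumination, apply a Gaussian blur of 1 to 2 pixels, and threshold with the membranes as foreground. Compare the mask with the original at this point, because many apparent tears are faint membranes that a more generous or local threshold will recover. Then apply a morphological closing with a radius of 2 to 4 pixels, using MorphoLibJ, and invert so that the cell interiors become the objects.

Run Analyze Particles with edge cells excluded, starting at about 200 to 20,000 µm² and a circularity of 0.4 to 1.0. Merged pairs tend to be less circular, so rely more on shape than on the upper size limit, which may need raising for obese or human tissue. Be careful with the standard binary watershed, as it often splits large intact cells.

Tune the settings on ten images spanning your groups and check a few against hand tracing. Then record a macro, run it on the folder, and save outline overlays to review blind. Aim for at least 200 to 300 cells per animal or patient across several fields, and treat the individual as your n. Record the rejected area too, since large cells tend to tear more and heavy exclusion can shrink a real group difference.

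If merging persists, try Cellpose, which often copes better with incomplete outlines and can be retrained on a few corrected images. Adiposoft is an easier option if you'd like to stay in Fiji and edit mistakes by hand. For badly shredded sections, it's usually quicker to recut at 5 µm with a fresh blade and a brief float on a slightly cooler water bath.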